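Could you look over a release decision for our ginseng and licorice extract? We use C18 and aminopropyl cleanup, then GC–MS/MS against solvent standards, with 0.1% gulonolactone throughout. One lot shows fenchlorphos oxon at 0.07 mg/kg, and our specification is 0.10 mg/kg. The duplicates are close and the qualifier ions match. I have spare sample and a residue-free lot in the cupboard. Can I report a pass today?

Please hold it, because the true level could be around 0.14 mg/kg. Under conditions like yours, fenchlorphos oxon and paraoxon-methyl can read about half of what is present, despite the reputation oxons have for enhancement. Gulonolactone acting together with the matrix may be responsible, so having it in the standards too is no safeguard. That doubling rests on narrow evidence and is only a provisional estimate.

Use your clean lot to settle the question. Prepare solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) equivalent to 0.05, 0.10 and 0.20 mg/kg. Run triplicates with and without gulonolactone, and subtract unspiked responses. You need C/A of 70–120% and RSD no higher than 20%.

If C/B is low, work on the preparation. If B/A is low only with protectant, measure the affected oxons in a separate injection without it, since compounds such as deltamethrin may still benefit from it. If B/A is low both ways, use matrix-matched standards or standard addition. Confirm your choice with a fresh spike at 0.10 mg/kg, then requantify the lot.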